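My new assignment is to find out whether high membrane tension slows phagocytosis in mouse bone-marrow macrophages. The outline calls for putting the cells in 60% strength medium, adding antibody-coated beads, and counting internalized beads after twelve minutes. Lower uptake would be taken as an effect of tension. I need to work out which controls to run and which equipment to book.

The weak link is assuming that dilution tightens the membrane. Differentiated HL-60 cells without WAVE swell to around double volume in half-strength medium, and their tether force shows no detectable lasting increase at 3–15 minutes. That doesn't settle what macrophages do at my dilution, and results aren't uniform between labs anyway. I need the optical trap as well as the confocal.

I'll measure volume and tether force in individual macrophages, add two volumes of supplemented water to three of medium, and follow those cells through the twelve minutes. Another dish gets the same addition of isotonic medium. A third gets an actin-disrupting drug known to lower force, to prove I can see a change. I don't know that this is the best design for macrophages, but it measures what I'd otherwise assume.

If the drug works and my confidence interval excludes a meaningful rise in swollen cells, I'll try weaker medium and remeasure intact ones. If the data are ambiguous, I'll refine the measurement. Once force clearly beats the sham, I'll run the beads under those conditions, controlling for other osmotic effects.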